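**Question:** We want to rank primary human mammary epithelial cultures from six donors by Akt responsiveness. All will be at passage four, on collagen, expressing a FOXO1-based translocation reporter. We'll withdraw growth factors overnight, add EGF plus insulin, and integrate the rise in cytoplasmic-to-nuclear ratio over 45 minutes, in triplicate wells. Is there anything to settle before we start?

**Best answer:** Your whole score comes from the opening response to a stimulus with many targets, yet you'll assign it to one enzyme. While several pathways are surging, a downstream indicator can pool their effects. If that happens to nuclear export here, the integrals will overstate Akt, and a donor could rank first because of some other pathway.

There is reason to suspect this. In starved MCF10A cells given the same factors, the reporter becomes Akt-specific only after about an hour. Akt inhibitors leave an initial transient, probably due to other kinases, and suppress what follows.

Primary cells need their own boundary. Record a six-hour pilot with unstimulated cells, and stimulated cells pretreated separately with vehicle, MK2206 or ipatasertib. Find when the rise under both drugs becomes, and remains, negligible relative to vehicle. Then rank donors over a shared window that starts after that point in all six.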